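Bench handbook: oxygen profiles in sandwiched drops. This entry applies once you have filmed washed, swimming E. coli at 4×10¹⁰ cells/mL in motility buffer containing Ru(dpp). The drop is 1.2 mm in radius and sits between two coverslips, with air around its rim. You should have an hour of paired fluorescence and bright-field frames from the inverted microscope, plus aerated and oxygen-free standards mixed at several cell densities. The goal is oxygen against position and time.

Convert fluorescence to oxygen only where the cells still swim. When the centre runs out of oxygen, its cells stop and sink onto the lower coverslip, dimming the dye just as oxygen would. Your density standards cannot reliably correct this, because their cells are suspended.

1. Estimate how far oxygen penetrates, so you know whether to expect a core. Use L = √(D·c_sat/(k·n)), with diffusivity D, saturation concentration c_sat, density n and uptake k, about 4×10⁴ molecules per cell per second in buffer. Here L is roughly 420 µm, well below the radius, so a core is likely.

2. Outline the dense core in bright field and confirm immotility at high magnification. This gives a boundary independent of the dye.

3. Redraw the outline in every frame, because cores can appear within minutes and then persist or erode over about an hour.

4. Mask the core and label it "inferred anoxic", since you have no valid reading there. Convert frames without a core in full.

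5. Average background-corrected intensity in the motile shell by distance from the rim. Flag the crowded band at the air interface, which may also scatter light.

6. Calculate F = I/I_air, then c/c_sat = (F₀/F − 1)/(F₀ − 1), where F₀ is the oxygen-free standard's normalised signal. This assumes linear quenching, so use an empirical curve if the standards disagree.

7. Integrate only the shell for total oxygen, to keep the false signal out.

8. Check that oxygen approaches zero at the core and that the initial shell width is near L. Leave the rim value free, because slow interfacial transfer can hold it below saturation.

Do not rely on this procedure for open drops, permeable walls, anaerobic swimmers or cells immobilised by something else. Measuring the core directly requires a readout such as lifetime imaging.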